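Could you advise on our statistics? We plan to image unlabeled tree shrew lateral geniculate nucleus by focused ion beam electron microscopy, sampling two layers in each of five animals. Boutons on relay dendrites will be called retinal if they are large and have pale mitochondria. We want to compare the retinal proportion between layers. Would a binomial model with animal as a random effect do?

That's a reasonable start, but its outcome variable comes from one visual rule, applied where you haven't shown it to be exclusive. Traits that single out a population in one setting may be shared in another. The dye QUMA-1, for instance, reports four-stranded RNA in human cells, yet in malaria parasites much of what it shows is DNA.

Your unwanted contributors could be interneuron dendritic terminals, known as F2 boutons. If one layer has more, it could falsely appear to get more retinal input, and your model wouldn't notice.

Size and pale mitochondria aren't proof of retinal origin, as mouse F2 boutons can show both. Labs don't all agree, and for your species and instrument it remains a possibility to check. Before fitting anything, review pale and ambiguous boutons of all sizes in each layer. Mark as F2 those that both receive and form synapses, or arise from dendrites with presynaptic sites. Then fit the screened counts, and see whether the layer difference holds under the least favorable assignment of unresolved boutons.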